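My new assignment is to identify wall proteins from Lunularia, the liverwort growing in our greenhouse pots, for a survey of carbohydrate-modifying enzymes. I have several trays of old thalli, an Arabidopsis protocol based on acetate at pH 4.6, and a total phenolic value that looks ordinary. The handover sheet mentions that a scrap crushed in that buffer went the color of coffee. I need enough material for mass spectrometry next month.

A wall protein list comes from whatever survives grinding, stays on the walls and then elutes in salt. Grinding also lets oxidases reach phenolics, whose products can attach to proteins and hamper identification. That coffee color suggests this is happening here.

Marchantia behaves this way despite having phenolic totals like those of plants that extract cleanly, so I will disregard my ordinary reading. In Marchantia, dithiothreitol (DTT) alone cannot stop the darkening, and gel filtration cannot undo it. My priority is therefore to have tris(2-carboxyethyl)phosphine (TCEP), which functions in acid, present before the first cell breaks.

I will start with 5 mM sodium acetate, 0.4 M sucrose and 1% polyvinylpolypyrrolidone. At the last minute I will add 10 mM TCEP, 20 mM DTT and protease inhibitors. TCEP hydrochloride will drag the pH down, so I must return it to 4.6.

Washed tips then get 30 seconds of blending in a generous volume at 4°C, followed by 15 minutes at 30,000 g. I will repeat this with 0.6 M and then 1 M sucrose in acetate. After washing the walls thoroughly with acetate over 25 µm mesh, I will powder them in liquid nitrogen and freeze-dry them. Two extractions with 0.2 M calcium chloride and two with 2 M lithium chloride, all in acetate, give me the fractions to pool and desalt. Covalently attached enzymes will be missed.

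I cannot assume this transfers to Lunularia, since the support is reduced color and usable proteomics in Marchantia only. I will first process my oldest thalli with and without TCEP, comparing color and SDS-PAGE patterns. Light brown with clear, repeatable bands will satisfy me. Mature Marchantia takes 35–40 g per preparation, so I will reserve that much until I know my own yield.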